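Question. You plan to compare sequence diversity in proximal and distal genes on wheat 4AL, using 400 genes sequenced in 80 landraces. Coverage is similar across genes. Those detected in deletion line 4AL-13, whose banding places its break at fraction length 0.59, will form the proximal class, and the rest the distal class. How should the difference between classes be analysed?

Model answer. The classes depend entirely on one standard stock being as described. Such stocks can have unnoticed abnormalities, which are then reported as general biology. A common Neurospora mapping strain, for example, largely fails to mutate duplicated DNA during sex, probably through a defective gene, so including it understates the fungus's usual mutation rate.

Here the abnormality is known: 4AL-13 retains a hidden subtelomeric fragment. Genes from near the tip will enter the proximal class, tending to blur any real gradient in diversity.

The analysis must therefore begin with reclassification. Score the genes in at least two more independent lines with more distal breaks, including one just outside 0.59. Infer each line's content from these scores, and order the lines so that their retained sets nest as closely as possible, since published lengths may misorder them. Accept a gene as proximal only if 4AL-13 and all the less deleted lines retain it. Give the block found in 4AL-13 but missing from those lines its own distal bin, and only then compare diversity.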